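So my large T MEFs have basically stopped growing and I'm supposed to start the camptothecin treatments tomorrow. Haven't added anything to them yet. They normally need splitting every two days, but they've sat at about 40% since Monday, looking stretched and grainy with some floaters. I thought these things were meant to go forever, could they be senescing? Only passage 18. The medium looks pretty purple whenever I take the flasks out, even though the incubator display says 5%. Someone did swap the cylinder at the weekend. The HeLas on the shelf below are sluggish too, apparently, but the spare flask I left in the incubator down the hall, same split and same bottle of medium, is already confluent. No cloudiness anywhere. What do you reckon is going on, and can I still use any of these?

Your incubator is almost certainly low on CO2, whatever the display says. Purple medium means it's too alkaline, and the sluggish HeLas and thriving spare flask both point to that incubator. Senescence is very unlikely in large T MEFs at passage 18.

Move your flasks down the hall today, with fresh, equilibrated medium, and warn the HeLa owner. Check that the new cylinder really is CO2, has pressure and is open, and that the regulator is set correctly and the tubing connected. Then measure the chamber with an independent CO2 meter, since the sensor may need recalibrating. Without a meter, put a dish of medium in each incubator and compare the colors after a few hours.

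I wouldn't use the stalled cells for this experiment. Camptothecin mainly kills cells in S phase, so they could look falsely resistant, and the stress could alter your damage readouts. Keep them only as a backup, and discard them if they don't recover within a few days.

Split the healthy spare today and seed for about 40 to 60% confluence at treatment, keeping some going as stock. If it has only just reached confluence and is dividing well tomorrow, go ahead using the good incubator. If it has been packed for a day or more, give it another passage and start two days later.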